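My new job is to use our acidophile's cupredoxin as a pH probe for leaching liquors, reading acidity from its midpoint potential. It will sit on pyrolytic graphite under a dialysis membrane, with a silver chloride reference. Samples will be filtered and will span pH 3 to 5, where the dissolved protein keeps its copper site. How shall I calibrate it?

A reusable probe has to come back unchanged from every sample, and I'd be borrowing that assurance from a molecule floating free. Once adsorbed, a protein can lose activity for good in otherwise harmless conditions, probably because the surface distorts it.

On graphite, my cupredoxin's wave could be clear at pH 4.8 but nearly gone at 3.5, and going back might not restore it. If so, a pH 3 standard would ruin the probe during its own calibration.

I must therefore establish the electrode's reversible range before drawing any curve. I'll record at 4.8, then try progressively lower values in small steps, each on a new film. Back at 4.8, I'll compare the fraction of baseline-subtracted peak area retained with that of a control given the same swaps without acidification. Only values with matching recovery go into the calibration, and more acidic liquors will need a glass electrode.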